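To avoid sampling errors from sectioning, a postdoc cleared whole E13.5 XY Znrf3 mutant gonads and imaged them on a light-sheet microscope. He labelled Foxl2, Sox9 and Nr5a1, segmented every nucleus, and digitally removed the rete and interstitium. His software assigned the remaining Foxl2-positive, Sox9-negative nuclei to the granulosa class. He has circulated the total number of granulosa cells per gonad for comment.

Cropping out the rete and classifying the rest is what nearly anyone would do, but imaging every nucleus does not establish its identity. In this mutant, supporting-like cells become abundant, express Foxl2 and seem to reach the ovarian poles, well outside the crop. The software will call them granulosa cells. How much this inflates an image-based count is unknown, though it could be substantial.

He should repeat the labelling with Pax8 added. Its threshold must come from negative controls at matching depth, because a cutoff based on bright mesonephric tubules would miss the dim supporting-like cells that carry the most Foxl2.

Foxl2-positive nuclei lacking Sox9 and Pax8 then become granulosa candidates, while Foxl2/Pax8 nuclei get their own class. For both poles, the centre and the mesonephric border, he should present candidates alongside the original two-marker count.

Even these totals are tentative, as the staining scheme is unvalidated and precursors or very weak cells can slip through. Firm proportions require single-cell transcriptomes from individual gonads, clustered with matched XX and XY controls.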